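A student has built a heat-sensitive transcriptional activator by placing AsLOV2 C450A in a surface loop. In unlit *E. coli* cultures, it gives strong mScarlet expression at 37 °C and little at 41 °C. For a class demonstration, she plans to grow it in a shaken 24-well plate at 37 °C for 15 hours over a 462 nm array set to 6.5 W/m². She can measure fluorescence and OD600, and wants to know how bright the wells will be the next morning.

**Question 1. What should she predict, and why?**

She should predict dim wells. It is tempting to argue that C450A cannot form the flavin photoadduct and must therefore stay active. That expectation is reasonable for a moment of room light before a reading, but continuous exposure for hours can bring about the lit phenotype anyway. The likely route is flavin photoreduction, although this is unconfirmed in such hybrids.

Her dose is irradiance × time, or 6.5 W/m² × 54,000 s, which is about 350 kJ/m². An overnight exposure of that size can switch the domain even in shaken cultures. Taking heat inactivation as a guide, she should expect around a tenth of the dark signal or less.

**Question 2. How can she establish that light is responsible?**

She should prepare three plates, keeping one dark at 37 °C, one illuminated at 37 °C and one dark at 41 °C. Each needs the hybrid, the activator without its insert to reveal nonspecific effects, and cells without the activator to define background. She should measure the temperature inside the wells, because a few degrees of warming would also lower expression.

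Next, she divides each fluorescence reading by OD600. Fold repression is the normalized 37 °C dark value divided by the normalized treated value. Photoswitching is supported if the illuminated hybrid sinks toward background at an unchanged temperature while the unmodified activator stays bright.

**Question 3. What must change if she wants to demonstrate temperature control alone?**

Both temperatures must be run in darkness, or light may erase the contrast. If illumination is unavoidable, she should test increasing exposure times up to the full 15 hours, since the threshold is unknown and the evidence comes from a narrow range of constructs. Adding G528A/N538E may weaken the light response, but needs the same validation. T406A/T407A would be a poor choice because it tends to weaken the thermal response preferentially.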